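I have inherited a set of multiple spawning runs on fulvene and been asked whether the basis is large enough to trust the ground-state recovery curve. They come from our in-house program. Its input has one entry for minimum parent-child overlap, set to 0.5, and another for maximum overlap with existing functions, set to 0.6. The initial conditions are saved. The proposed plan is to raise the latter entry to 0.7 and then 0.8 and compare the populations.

Every spawned function has to pass two overlap tests, resembling its parent at birth and remaining distinct from the existing basis after back-propagation. Trouble arises when a single number governs both, as omax does in FMS90. There, loosening the redundancy limit also makes the parent test stricter, which can remove useful spawns and slow the transfer. With that program I would stay around 0.4 to 0.6.

Our input gives each test its own entry, though. The parent requirement will remain at 0.5 whatever I do to the redundancy limit, so raising the limit simply admits children that were previously considered too similar. The proposed scan is a sensible convergence check.

I will run 0.7 and 0.8 from the saved initial conditions, leave everything else fixed, and overlay the recovery curves. As usual, I will record the basis sizes and watch for near-linear dependence as the functions crowd together. If the populations stop changing to the precision we need, I will report them as stable with respect to this limit and use the cheapest setting that reproduces them.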